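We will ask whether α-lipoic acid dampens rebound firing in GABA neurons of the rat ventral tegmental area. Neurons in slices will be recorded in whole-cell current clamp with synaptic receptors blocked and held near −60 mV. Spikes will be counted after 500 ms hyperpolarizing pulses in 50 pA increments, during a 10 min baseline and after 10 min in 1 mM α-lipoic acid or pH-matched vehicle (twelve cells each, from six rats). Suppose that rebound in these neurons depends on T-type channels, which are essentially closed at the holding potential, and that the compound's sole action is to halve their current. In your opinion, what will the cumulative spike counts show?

Your comparison assumes that a given current step produces the same hyperpolarization before and after treatment. If the drug changed input resistance, the cells would reach different voltages, recover different fractions of their T-type channels from inactivation and recruit different amounts of Ih. The vehicle group would not cancel that error. However, it requires the drug to alter a conductance that is appreciably open at the holding potential or during the pulse. You have stipulated that it acts only on T-type channels, which are essentially closed at −60 mV and stay closed as you hyperpolarize. Halving a negligible conductance leaves the voltage reached practically unchanged, as your traces should confirm.

The treated measurement also comes later than its baseline, so dialysis and calcium current rundown could lower counts by themselves. That error should cancel, because your vehicle cells are recorded for the same time and at the same pH.

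The remaining question is whether half the current could still support a full rebound. After the strongest pulses, some cells may have enough reserve to fire almost normally. Hiding the effect altogether would require that reserve at nearly every effective step, which is unlikely when your series passes through rebound threshold. Near that threshold, a smaller low-threshold calcium spike will often fail to trigger any action potential.

I therefore expect cumulative spike counts to fall clearly with α-lipoic acid, relative to both baseline and vehicle, while vehicle counts stay close to baseline. Plotted against step size, the curve should begin rising at larger hyperpolarizing currents and reach a lower total, with fewer spikes per rebound and probably longer first-spike latencies. The reduction need not be 50%, because spike generation is nonlinear: weakly rebounding cells may fall silent, while strong ones lose only a spike or two per burst.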